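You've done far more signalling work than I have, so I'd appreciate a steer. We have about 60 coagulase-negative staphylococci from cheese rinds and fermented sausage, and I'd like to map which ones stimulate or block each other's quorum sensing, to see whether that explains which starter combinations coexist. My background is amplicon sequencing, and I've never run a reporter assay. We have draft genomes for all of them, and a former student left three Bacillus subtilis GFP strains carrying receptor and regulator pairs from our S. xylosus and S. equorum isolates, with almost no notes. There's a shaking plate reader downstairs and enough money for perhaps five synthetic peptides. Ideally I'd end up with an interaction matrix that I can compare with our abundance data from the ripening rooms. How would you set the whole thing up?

I'd group the isolates by agr type from the genomes, screen their supernatants against your reporters, and buy peptides last.

- Extract agrD and agrC, and group by predicted autoinducing peptide (AIP). Sixty isolates should collapse into far fewer types.
- Sequence the three reporter constructs, then check that each responds to its source isolate's supernatant. Basal AgrA activity can limit the rise to about twofold, so titrate any inducer if background is high.
- Grow isolates to early stationary phase, adjust supernatants to about pH 7, filter and freeze aliquots. AIPs degrade in alkali.
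- Start reporters at OD600 0.05 in 150 µL, using black, clear-bottomed plates. Read GFP and OD every 15 minutes for eight hours, shaking at 30 to 37 °C.
- Test each supernatant at 10%, alone for activation and with half-maximal cognate signal for inhibition. Use three independent cultures, medium controls and cell-free blanks, and flag poor growth, since bacteriocins can mimic inhibition.
- Confirm key interactions, especially cross-activation, by RNAIII RT-qPCR in the receptor's source isolate. Some AIPs that inhibit natively can activate Bacillus reporters, which would flip signs in your matrix if it happens with your receptors.
- Spend the peptide budget on the reporters' cognate AIPs and two interesting hits, confirming them by LC-MS first because genomes don't reliably predict tail length.

This gives you a 60 by 3 matrix, so build more reporters if abundant receptor types are missing. If the inherited strains fail, measure RNAIII by RT-qPCR in representative isolates.

For the ripening comparison, 16S won't resolve agr types, so run type-specific qPCR on your stored DNA. Then test whether inhibitory pairs co-occur less often, accounting for species, room and starter inoculation.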